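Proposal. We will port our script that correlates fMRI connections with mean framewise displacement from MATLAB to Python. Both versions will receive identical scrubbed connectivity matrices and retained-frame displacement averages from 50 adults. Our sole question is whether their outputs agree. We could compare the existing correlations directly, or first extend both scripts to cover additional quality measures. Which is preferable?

Review. An average taken after the worst observations are dropped can hide how unequal the originals were. In scrubbed fMRI, this lets connectivity pass a motion check while still depending on frames lost. Anyone claiming that these data were clean would need to test scrubbed-frame count and proportion retained as well.

Such dependence may well exist here, but it cannot affect your question. Both programs receive the same numbers, so whatever scrubbing has done is common to both. A correct port must reproduce the correlations whether the data are good or poor.

Take the first option. Run both versions on the fixed inputs, compare the correlations connection by connection, and accept the port if they agree within a preset numerical tolerance.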